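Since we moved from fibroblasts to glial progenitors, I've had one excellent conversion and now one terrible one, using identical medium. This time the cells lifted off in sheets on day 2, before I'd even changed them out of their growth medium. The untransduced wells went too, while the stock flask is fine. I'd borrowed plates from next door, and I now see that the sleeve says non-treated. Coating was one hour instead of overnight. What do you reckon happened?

The non-treated plates are almost certainly the main culprit, with the short coating making things worse. Untreated polystyrene is hydrophobic and tends to coat unevenly, so cells can settle at first, then peel away as they pull on each other. Losing the untransduced wells before the medium switch clears the virus and conversion medium, and the healthy flask argues against bad cells.

Go back to tissue-culture-treated plates and the overnight coating from your good run. A typical recipe is polyornithine at 15 to 100 µg/ml overnight, three water washes, then laminin at 5 to 10 µg/ml for at least two hours at 37°C, or overnight. Thaw laminin slowly in the cold and never let it dry, so aspirate just before seeding.

To confirm it, seed spare cells on both plate types with both coating times and watch them for three days. If treated, overnight-coated wells also lift, try a fresh laminin aliquot, then check your seeding density, since overconfluent layers peel readily. Adding fibronectin at about 5 µg/ml is a good fallback.

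I'd restart from the stock flask, as any surviving patches won't give comparable results. Feed gently down the wall with warm medium, leaving a little behind each time. This run says nothing against your glial progenitors, since they never got the chance to convert.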